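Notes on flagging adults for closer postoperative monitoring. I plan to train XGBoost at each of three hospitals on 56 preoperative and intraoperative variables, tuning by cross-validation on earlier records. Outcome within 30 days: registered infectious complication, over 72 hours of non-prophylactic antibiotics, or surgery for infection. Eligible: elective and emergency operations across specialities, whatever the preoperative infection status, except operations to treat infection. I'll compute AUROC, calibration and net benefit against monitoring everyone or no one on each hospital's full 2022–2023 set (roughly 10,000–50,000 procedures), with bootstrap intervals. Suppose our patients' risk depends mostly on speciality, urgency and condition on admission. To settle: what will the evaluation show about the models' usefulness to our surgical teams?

Your comparators know nothing about the patient, whereas your surgeons already know the speciality, urgency and condition on admission. If those drive most of the risk, the model gets credit for rediscovering them. As a rough illustration, suppose a fifth of procedures carry a 30% risk and the rest 3%. A score that only identifies the group achieves an AUROC of about 0.78, is perfectly calibrated, and beats monitoring everyone or no one at thresholds between those risks. Yet within either group its AUROC is 0.5. That effect is large enough to supply most of an impressive result, while a team choosing among its own similar patients gains little.

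Already infected patients also differ in how they acquire the outcome. Excluding operations to treat infection still leaves, for example, someone having a hip fracture repaired while on antibiotics for pneumonia. Continuing that course can meet your 72-hour criterion without any new infection, and inflammatory markers or other signs of illness would make it easy to predict. Using the same definition in training and testing rewards this error instead of cancelling it. Such patients may be a small share of procedures but an appreciable share of events, particularly in emergency surgery.

The evaluation will most likely show a high pooled AUROC, reasonable overall calibration and net benefit over both defaults, with narrow intervals, but it will not establish usefulness to your teams. Expect weaker discrimination within speciality and urgency groups, and a modest gain over what clinicians already know. To measure that gain, fit a simple model using speciality, urgency and admission condition, such as ASA class, on the same earlier records. Compare XGBoost with it, and with current monitoring decisions if recorded, within each team's patients at thresholds they would use. Then repeat the comparison without patients who were infected or on therapeutic antibiotics before surgery.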